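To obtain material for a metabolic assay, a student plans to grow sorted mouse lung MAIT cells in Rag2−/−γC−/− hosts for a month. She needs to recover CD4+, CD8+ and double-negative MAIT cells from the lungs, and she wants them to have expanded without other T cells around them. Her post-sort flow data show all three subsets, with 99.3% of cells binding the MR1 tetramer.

**What should follow the transfer?**

She should inject 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on day 2 and on day 5 or 6, then stop. Otherwise, residual conventional T cells multiply.

**Will she recover only double-negative cells?**

No. Bearing the target need not cause lasting loss from a population that later expands. Conventional T cells disappear, but eventual MAIT frequency and subset proportions change little.

**What should she verify?**

Evidence is sparse, so she should compare counts, subsets and her metabolic readout between treated and untreated recipients.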